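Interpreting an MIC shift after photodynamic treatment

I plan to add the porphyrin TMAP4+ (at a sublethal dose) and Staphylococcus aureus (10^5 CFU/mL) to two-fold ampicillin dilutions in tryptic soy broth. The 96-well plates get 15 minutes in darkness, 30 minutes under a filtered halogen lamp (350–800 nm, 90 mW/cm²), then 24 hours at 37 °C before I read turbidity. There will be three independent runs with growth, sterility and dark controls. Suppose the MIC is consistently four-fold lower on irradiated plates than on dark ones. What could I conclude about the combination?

Let's list what separates our two plates. Both contain porphyrin and ampicillin, so their dark interactions cancel. Only one receives about 162 J/cm² of light, which could act on the drug, the cells or the broth.

Could it destroy the ampicillin? Ampicillin absorbs essentially nothing above 350 nm, so direct photolysis should be negligible. Singlet oxygen could oxidise some, although broth components compete for it. More decisively, losing drug would raise the apparent MIC. To fake our result, the products would have to be several times more potent than ampicillin, which is implausible.

Could the lamp alone sensitise the cells, through warming or excitation of natural pigments? It would have to cut the MIC by two dilutions, which seems unlikely from half an hour of filtered light in rich broth. An irradiated ampicillin series without porphyrin would confirm that.

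Then we have the word "sublethal". A well can lose most of its cells and still be turbid by morning, so the irradiated wells may effectively start with fewer bacteria. That usually moves the MIC little, but it can matter for a penicillinase producer. A viable count just after irradiation would tell us whether to compare against a reduced inoculum.

We could conclude that photodynamic treatment lets about a quarter as much ampicillin inhibit this strain under these conditions, and drug breakdown would, if anything, understate that benefit. Calling it synergy would need a checkerboard varying the porphyrin too, since one fixed dose cannot separate synergy from additive damage.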